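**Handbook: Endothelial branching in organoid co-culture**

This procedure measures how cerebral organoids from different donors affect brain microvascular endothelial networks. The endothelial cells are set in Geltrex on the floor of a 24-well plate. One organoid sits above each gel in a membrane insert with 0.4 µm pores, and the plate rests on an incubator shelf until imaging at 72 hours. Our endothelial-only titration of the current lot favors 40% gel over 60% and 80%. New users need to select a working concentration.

Hastily copying the 80% organoid embedding recipe would suppress the branching you want to measure.

1. Check where the networks must form. Shaken droplets around organoids start at 80% because they deliver cells to the tissue as they degrade, and 60% droplets break easily.
2. Note the insert and the stationary plate. These cells never reach the organoid and the gel is supported, so the titration represents this assay.
3. Cast every well at 40%, because the cells must connect within the gel itself.
4. Include organoid-free inserts to measure baseline branching.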